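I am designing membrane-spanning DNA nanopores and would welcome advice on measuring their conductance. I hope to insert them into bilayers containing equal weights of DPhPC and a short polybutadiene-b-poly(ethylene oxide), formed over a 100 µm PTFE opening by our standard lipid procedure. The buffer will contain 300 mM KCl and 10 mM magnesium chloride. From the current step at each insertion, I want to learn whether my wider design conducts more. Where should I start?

Start by coating the opening with a drop of 4% v/v hexadecane in pentane, omitting silicone oil, and let it dry for about two minutes. In 150 mM NaCl at pH 7.5, the blend with 650/350 g/mol blocks seals this way but leaks with hexadecane/silicone oil, which serves pure DPhPC well. Your system may behave similarly, though that needs checking. Compare both oils on several clean films each before adding DNA. Adopt hexadecane alone if it gives leaks below roughly 0.1 nS with capacitance that rules out an oil plug.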